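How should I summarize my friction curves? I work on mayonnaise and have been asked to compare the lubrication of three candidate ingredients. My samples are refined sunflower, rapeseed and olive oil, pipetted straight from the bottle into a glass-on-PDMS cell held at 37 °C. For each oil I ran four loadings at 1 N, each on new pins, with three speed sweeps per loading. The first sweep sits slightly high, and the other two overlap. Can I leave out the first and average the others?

**Best answer:** Yes, that is a sensible summary of these data.

It would be a mistake with the finished mayonnaise. Shear and warmth progressively break down a thickened emulsion, so each sweep measures a different state of the material. Friction can fall further in starch- or gum-thickened recipes than in full-fat ones, and removing the first sweep can then hide the difference between them.

Your cell, however, contains only refined oil. It has no droplets to coalesce and no thickener network to break, so the liquid is effectively the same throughout a short test at 37 °C. A small initial drop on new pins, followed by overlapping curves, is what ordinary surface conditioning looks like.

Go ahead and discard sweep 1. For each loading, calculate (μ₂ + μ₃)/2 at every speed, where μ₂ and μ₃ are the friction coefficients from the remaining sweeps. Then take the mean and standard deviation of the four resulting curves and plot them against log speed. Report n = 4 per oil, and state that the first sweep served as running-in.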